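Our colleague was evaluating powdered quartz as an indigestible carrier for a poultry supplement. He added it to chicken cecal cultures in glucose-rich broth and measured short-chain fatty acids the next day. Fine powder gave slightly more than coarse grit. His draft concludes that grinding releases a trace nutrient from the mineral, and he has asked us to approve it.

Gut communities can make somewhat more acid around particles that provide no nourishment, particularly small ones, even after 24 hours with 5% glucose. His result therefore does not establish nutrient release. He should test washed inert beads in both sizes, at several loads from zero upward, using the same birds' inocula. Glucose must stay equal and present throughout, since starvation would mask the response. A similar size gap at comparable surface area would make his nutrient unnecessary as an explanation. Findings elsewhere are mixed, so he should verify this in chicken cultures.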